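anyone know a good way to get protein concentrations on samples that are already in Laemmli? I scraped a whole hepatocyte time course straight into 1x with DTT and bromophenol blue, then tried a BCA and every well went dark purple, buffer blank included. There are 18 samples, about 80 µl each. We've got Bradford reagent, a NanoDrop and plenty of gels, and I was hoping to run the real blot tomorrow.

I'd run a Coomassie gel today and normalize by total lane signal. Your samples are fine: DTT reduces the copper in the BCA reagent, which is why even the blank went purple. The SDS interferes with ordinary Bradford, and the dye, oxidized DTT and nucleic acids make the NanoDrop unreliable.

1. Heat the samples as you would for the blot and spin them down. If they're stringy, sonicate briefly first, since DNA ruins pipetting accuracy.
2. Pool 2 µl from each sample to make a reference.
3. Load 5 µl of each sample across two 15-well gels, with 1.25, 2.5, 5 and 7.5 µl of the pool on each.
4. Stain for about an hour, destain until the background is clear, and image without saturation.
5. Measure each whole lane in ImageJ, subtract background, and read it against that gel's pool curve.
6. Match everything to the weakest usable sample, topping up with 1x Laemmli to equal volumes.

That costs 7 µl per sample and gives relative concentrations, which are all you need for even loading. For approximate µg/µl, include a few dilutions of a lysate of known concentration. If your gels are stain-free, you can image straight after the run.

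If you need a proper number, try borrowing the Pierce 660 nm assay with its Ionic Detergent Compatibility Reagent, which tolerates Laemmli including the dye. Make the BSA standards in the same buffer. Alternatively, precipitate 10 to 20 µl with TCA, wash with cold acetone, redissolve in 1% SDS and repeat the BCA, though recovery can vary.

Tomorrow, stain the membrane with Ponceau or a fluorescent total protein stain and image it before blocking. That corrects the remaining loading differences and is safer than actin or GAPDH, which can drift in cultured hepatocytes over a time course.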